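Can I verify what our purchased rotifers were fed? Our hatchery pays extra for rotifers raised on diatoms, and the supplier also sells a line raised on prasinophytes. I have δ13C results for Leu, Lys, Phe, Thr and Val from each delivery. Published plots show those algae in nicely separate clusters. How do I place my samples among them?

Most people would keep the matching columns and trust the published clusters. However, separating those two algae depends on isoleucine, which you haven't measured. Omitting lysine leaves them distinct, while omitting isoleucine can make your verdict unreliable.

That comes from just one reference collection, so check it. Run linear discriminant analysis on the cultures using all six amino acids, then your five, subtracting each sample's mean afresh. Compare cross-validated errors for that pair. If they overlap, order isoleucine measurements before challenging your supplier.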